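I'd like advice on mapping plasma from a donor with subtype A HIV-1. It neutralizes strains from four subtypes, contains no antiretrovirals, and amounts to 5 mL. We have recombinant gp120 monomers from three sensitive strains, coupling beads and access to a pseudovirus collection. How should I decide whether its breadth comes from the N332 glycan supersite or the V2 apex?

Before reaching for the beads, consider that your proteins are single members of a normally multipart structure. A capture experiment can fail simply because a supporting member is absent. Cell biologists meet this when a surface protein pulls down a partner from adjacent cells only if another copy of that partner sits in its own membrane. Omit that copy, and a real association disappears.

For you, the omitted support is the remainder of the envelope trimer. If neutralization survived adsorption, you might declare for the apex. Yet N332 antibodies can survive too, possibly because they favour trimers or because recombinant gp120 is glycosylated differently. Not every laboratory finds this, so you need to check your own plasma.

Keep N332 in contention however weak the depletion. Ask the collection for single and double supersite glycan knockouts with their parents, and look for lower titers in at least four backgrounds. Run its apex panel in parallel. You can also adsorb for three or four rounds on each gp120 separately, counting a greater than twofold drop as an effect. If adsorption does little but the N332 knockouts consistently lower the titer, trust the knockouts.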